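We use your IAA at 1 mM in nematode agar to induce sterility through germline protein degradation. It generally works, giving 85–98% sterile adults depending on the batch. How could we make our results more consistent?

Variation between batches most likely reflects how much active IAA is in the plates, followed by the age of the worms when exposure starts. I would work through these in order.

1. Standardize the plates, since IAA degrades with light and heat. Make a fresh 400 mM stock in ethanol (70 mg/mL), add 2.5 mL per liter once the agar has cooled to about 55°C, and stir well. Dry and incubate the plates in the dark, store them at 4°C, and aim to use them within two weeks.

2. Start with tightly synchronized L1s and keep them on auxin into adulthood at a fixed temperature. This matters especially for a spermatogenesis target such as SPE-44, because older larvae may make functional sperm before depletion takes hold. With such targets, also exclude untreated males, which can restore fertility by mating.

3. Keep the lawn and worm density constant, since thick lawns can weaken the response. Seed the same volume of culture a fixed time before use, allowing enough food to avoid starvation.

4. Check the strain if sterility has declined over time, because germline TIR1 transgenes can silence. Look for the TIR1 fluorescent tag if there is one, and thaw an early stock if expression is patchy.

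To separate these quickly, split one L1 preparation among a poorly performing batch, fresh 1 mM plates, fresh 4 mM plates and ethanol controls. Single about 50 L4s per condition onto matching plates and score live progeny three days later. If fresh 1 mM plates solve it, the problem is preparation or storage. If only 4 mM works, your dose is marginal. If both old and fresh plates work, staging was the likely cause. If escapers persist everywhere, retest their offspring, as inherited resistance points to silencing, mutation or a mixed stock.

If you need the higher dose routinely, try K-NAA at 1 to 4 mM. It is water soluble and more stable in light, and avoids the extra ethanol. Compare sterility side by side before switching, since it can give a weaker or stronger phenotype than IAA depending on the target. Whichever you use, test each batch before committing a large experiment to it.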